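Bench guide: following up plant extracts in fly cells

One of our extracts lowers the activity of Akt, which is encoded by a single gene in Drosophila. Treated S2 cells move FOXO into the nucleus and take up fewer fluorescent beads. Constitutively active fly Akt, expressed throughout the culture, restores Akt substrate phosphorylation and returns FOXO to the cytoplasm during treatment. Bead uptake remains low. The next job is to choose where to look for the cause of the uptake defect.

Look outside Akt. A partial rescue can mislead when a treatment suppresses several related kinases and the construct replaces just one, as can happen with the three mammalian Akt proteins. Flies have one Akt gene, and its activity has been restored here. No relative is left inhibited to account for the beads, so the ordinary reading holds.

1. Run the rescue alongside vehicle and empty-vector controls, measuring FOXO and uptake at the same time point. This establishes that Akt is working when the defect is scored.
2. Include untreated cells carrying the construct, because excess Akt activity could itself alter uptake.
3. Check viability and quench or exclude the signal from surface-bound beads. Dying cells and beads stuck outside can both distort the count.
4. If those controls are clean, record that restoring Akt reverses the FOXO response, while the extract can reduce uptake by another route. Draw two branches, leaving the second mediator unnamed because the rescue does not identify it.
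5. Examine bead binding and actin organization next, since these help distinguish a failure to attach from a failure to engulf.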